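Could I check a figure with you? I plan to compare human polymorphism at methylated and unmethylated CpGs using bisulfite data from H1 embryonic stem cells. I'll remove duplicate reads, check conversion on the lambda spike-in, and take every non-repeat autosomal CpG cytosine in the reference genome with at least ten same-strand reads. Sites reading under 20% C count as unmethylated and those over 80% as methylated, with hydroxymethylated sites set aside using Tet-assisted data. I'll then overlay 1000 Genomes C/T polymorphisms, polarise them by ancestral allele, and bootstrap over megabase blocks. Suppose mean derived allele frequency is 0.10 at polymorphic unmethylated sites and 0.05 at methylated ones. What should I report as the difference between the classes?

Let's follow one base from an H1 cell to the sequencer. If it is methylated cytosine, it survives bisulfite and reads as C. If it is unmethylated, it becomes uracil and reads as T. But suppose H1 inherited thymine on both chromosomes where the reference has cytosine. That base passes through untouched, reads 0% C, and we call it unmethylated, although it was never a cytosine in this cell. Lambda conversion, deduplication and same-strand depth cannot expose it.

Such sites are rare among all CpGs, but we then select the polymorphic ones, which include nearly all of them. They also tend to have common T alleles, because the chance of being T/T is roughly the square of the T frequency. Meanwhile, heterozygotes at methylated sites read near 50% and drop out, removing more common variants from the methylated class.

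Is that enough to matter? Most H1 CpGs are methylated, and germline methylation raises C-to-T mutation roughly tenfold, so normally methylated polymorphic sites might outnumber unmethylated ones thirty to one. If roughly 1% are T/T in H1, they would supply about a quarter of our unmethylated class. With a mean derived frequency of roughly 0.5, they need supply only about a ninth to lift 0.05 to 0.10. Polarising doesn't remove them, and bootstrapping just puts an interval around the bias.

So we shouldn't report the 0.05 gap as biological, since H1's genotype could explain all of it. We should genotype H1 from ordinary sequencing or from opposite-strand bisulfite reads, where a true C is partnered by G and a true T by A. Then we keep only sites with the CpG intact on both chromosomes, in both classes, and recompute. I expect the gap to shrink sharply, and it may vanish or reverse. The corrected difference is the one to report.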